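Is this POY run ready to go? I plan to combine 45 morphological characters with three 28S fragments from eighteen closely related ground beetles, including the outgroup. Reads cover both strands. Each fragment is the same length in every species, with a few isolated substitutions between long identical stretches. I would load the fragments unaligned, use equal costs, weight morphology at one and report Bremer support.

With so few differences, people will ask about base-calling errors, but reading both strands addresses that.

A joint search can be misleading when one dataset has several nearly equivalent readings and another gets to choose among them. In length-variable rRNA, morphology can tip the placement of gaps toward its preferred tree, so real conflict disappears.

That requires competing alignments of similar cost, and your sequences don't offer them. Their lengths match, and identical flanks anchor every difference. Shifting a base would replace one substitution with at least an insertion and a deletion, so morphology has nothing useful to move. Structural alignment would give you the same columns. Run it as planned.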